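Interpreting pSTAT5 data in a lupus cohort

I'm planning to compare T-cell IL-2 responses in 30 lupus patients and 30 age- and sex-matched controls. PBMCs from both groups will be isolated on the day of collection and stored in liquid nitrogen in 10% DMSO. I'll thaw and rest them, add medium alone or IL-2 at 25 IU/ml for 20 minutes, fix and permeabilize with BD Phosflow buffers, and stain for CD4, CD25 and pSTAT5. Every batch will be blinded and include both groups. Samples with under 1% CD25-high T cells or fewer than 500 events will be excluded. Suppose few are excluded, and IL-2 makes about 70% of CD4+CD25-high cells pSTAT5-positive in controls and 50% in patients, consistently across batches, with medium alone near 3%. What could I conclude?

Let's follow a cell from the blood tube. It is washed out of its plasma, exposed to DMSO, frozen, thawed and rested before it sees IL-2. By then, circulating cytokines and soluble receptor are gone and earlier signalling has largely faded, consistent with our 3% background. Twenty minutes is enough for a strong STAT5 response, which fixation then preserves. We are measuring the cell's retained ability to respond.

Could freezing have damaged that ability? Some loss in both groups would shift the absolute percentages without creating a gap, but lupus lymphocytes can be more prone to apoptosis, so we should size up unequal damage. To turn 70% into 50%, nearly three in ten otherwise responsive patient cells would have to be additionally disabled while still appearing as intact CD4+CD25-high events. The 70% control response shows that the handling preserves signalling well, and few exclusions argue against wholesale loss of the population. A smaller contribution is possible, and post-rest viability would help gauge it, but damage is unlikely to explain the whole difference.

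We should also ask which cell enters our gate. In lupus, CD25-high cells may include more activated conventional cells, and regulatory cells may carry less CD25. The patient's cells may also have experienced months of treatment. These influences could contribute appreciably, but they are possible explanations for a real difference in the gated population. FOXP3 staining, CD25 intensity and medication records would help us separate them.

We can conclude that, in these cryopreserved samples, a smaller fraction of patients' CD4+CD25-high cells activates STAT5 at 25 IU/ml IL-2, about 47% against 67% after background subtraction. That supports reduced IL-2 responsiveness of this population in the lupus cohort. It does not yet establish a defect specific to regulatory cells, impaired suppression, or an effect of disease independent of treatment.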